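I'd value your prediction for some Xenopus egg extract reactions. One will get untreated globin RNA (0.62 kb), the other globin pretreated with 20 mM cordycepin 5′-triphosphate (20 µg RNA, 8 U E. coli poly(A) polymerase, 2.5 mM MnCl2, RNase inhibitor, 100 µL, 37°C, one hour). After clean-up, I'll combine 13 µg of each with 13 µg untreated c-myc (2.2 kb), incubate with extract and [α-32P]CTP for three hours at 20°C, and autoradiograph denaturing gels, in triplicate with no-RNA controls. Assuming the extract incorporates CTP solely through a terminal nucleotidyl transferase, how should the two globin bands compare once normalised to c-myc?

Cordycepin lacks a 3′ hydroxyl, so once poly(A) polymerase adds it, that transcript has nothing for a terminal transferase to extend. What I'd want to know is whether the pretreatment reaches most of the ends, because any it misses will still label.

Twenty micrograms of a 0.62 kb RNA is roughly 100 pmol of ends, and you have 2 µmol of analogue, about a 20,000-fold excess. On the usual definition of 1 nmol of AMP per unit in ten minutes, 8 U could add roughly 50 nmol in an hour. The analogue and your buffer conditions may slow that considerably, but each RNA needs just one addition, and even 1% of the nominal rate would cover the ends several times over. The RNase inhibitor also limits fresh breaks. A few ends may escape, but enough to make the two bands look alike is unlikely.

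The c-myc is added after clean-up, so it keeps its free ends, resolves well from globin and reports activity and recovery in each lane. At equal masses, globin supplies about 3.5 times as many ends, so untreated globin could be a few times brighter than c-myc if both are similarly good acceptors.

I'd expect a strong untreated globin band and a faint or absent pretreated one, with c-myc labelled in both. The globin to c-myc ratio should fall to a small fraction of its untreated value in all three replicates.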